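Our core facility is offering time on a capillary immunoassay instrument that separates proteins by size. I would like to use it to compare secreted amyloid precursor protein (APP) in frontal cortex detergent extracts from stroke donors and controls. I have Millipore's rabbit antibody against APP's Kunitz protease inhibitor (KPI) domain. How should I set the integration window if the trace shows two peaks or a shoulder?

Identify the peaks before setting a window. On conventional western blots of human frontal cortex detergent extracts, your antibody detects an unidentified band near 100 kDa as well as a 120 kDa band that aligns with cleaved APP. That finding may not carry over to capillaries, but if it does, a wide window will count the unknown protein as APP.

Run one or two extracts with anti-KPI, IBL anti-sAPPα and IBL anti-sAPPβ in separate capillaries. The IBL antibodies recognize the two cleaved forms. Compare your KPI peaks with the larger species from each, since the smaller comes from APP695, which lacks KPI. Go by alignment, because apparent masses can differ between gels and capillaries. If the peaks don't resolve, make the comparison on a 7.5% SDS gel.

Full-length APP can also carry KPI, so even a matching peak cannot demonstrate secretion. Report aligned signal as pooled KPI-containing APP, integrate any unmatched peak separately, and present both versions of the stroke comparison if adding that peak changes the answer.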